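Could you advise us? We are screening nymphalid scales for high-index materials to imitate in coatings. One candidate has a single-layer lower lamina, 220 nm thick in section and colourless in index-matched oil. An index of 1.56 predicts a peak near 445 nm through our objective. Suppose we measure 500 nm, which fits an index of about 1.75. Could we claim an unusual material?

Pigment would be most people's first thought, but the lamina's colourlessness in oil argues against it.

You would, though, be assigning a model's entire misfit to the one parameter left free. That parameter then absorbs whatever the model omits, and can take a striking value with no physical meaning. Here it is the index, and you could end up trying to copy perfectly ordinary cuticle.

So no, you couldn't. Ordinary nymphalid laminae can have peaks and troughs 40–80 nm redward of the calculation, as though 20–25 nm thicker than their sections. Your 55 nm falls squarely within that. Tilt and metal coating fail to explain the gap, whose source remains open. It isn't seen consistently across labs, so measure it on your setup. Pair spectra with sections from ordinary laminae of several thicknesses, fit a wavelength offset, and validate it on others. Pursue your candidate only if it stands out after that correction.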